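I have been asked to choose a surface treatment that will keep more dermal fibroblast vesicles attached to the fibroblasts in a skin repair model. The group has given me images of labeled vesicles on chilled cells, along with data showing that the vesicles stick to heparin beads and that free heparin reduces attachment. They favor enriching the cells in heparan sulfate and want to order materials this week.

My recommendation depends on whether heparan sulfate (HS) helps attachment at all. Heparin is more sulfated and binds more partners, so these data cannot tell me. In fibroblast pairings, stripping HS from cells or vesicles can raise binding about 2- to 2.5-fold despite heparin inhibition. Enrichment might strengthen a barrier.

I will treat each surface separately with heparinases I and III, alongside mocks, and verify removal by cell staining and vesicle ELISA. After repurifying the vesicles and matching their counts, I will bind them for an hour at 4°C.

The imaging needs particular care. I will set gain on a digested pilot and confirm linearity from 0.1 to 5 times mock, because settings chosen on controls could clip the very improvement we want. Then I will compare fluorescence per nucleus across independent pairs.

A drop would support trying enrichment. A rise would send me toward HS removal and a screen of matrix partners such as collagen I and fibronectin. The barrier evidence is narrow and labs disagree, so the order should wait for our own result.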